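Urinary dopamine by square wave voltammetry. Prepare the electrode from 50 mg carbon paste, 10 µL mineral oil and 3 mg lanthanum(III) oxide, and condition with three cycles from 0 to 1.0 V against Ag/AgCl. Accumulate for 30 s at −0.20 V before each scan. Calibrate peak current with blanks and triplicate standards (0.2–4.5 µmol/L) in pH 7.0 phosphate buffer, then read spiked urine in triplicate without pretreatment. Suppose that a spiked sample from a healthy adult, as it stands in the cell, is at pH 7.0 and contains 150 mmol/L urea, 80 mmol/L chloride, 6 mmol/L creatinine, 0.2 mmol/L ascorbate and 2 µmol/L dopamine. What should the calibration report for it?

If I imagine getting the wrong result despite clean blanks, a straight calibration and tight triplicates, I end up at the transfer from buffer to urine. None of those checks contains anything else that oxidises. Urea, creatinine and chloride give essentially no current near the dopamine peak, and their effects on sensitivity should be modest.

Ascorbate is harder to dismiss. At pH 7 on carbon paste, its broad oxidation wave usually overlaps dopamine's, and here it is a hundred times more concentrated. It can also reduce dopamine quinone back to dopamine, which is then oxidised again.

Could the method discriminate well enough? Accumulation favours adsorbed dopamine, and square wave detection favours its more reversible reaction. But to keep the error below 10%, ascorbate would have to give less than a thousandth of dopamine's response per mole. Even a 1% response would add the equivalent of 2 µmol/L and double the result. I see no anion-excluding coating here, and I wouldn't count on lanthanum oxide to repel ascorbate or separate the waves that completely. Spike recovery could still look acceptable, because a constant extra current cancels when I subtract the unspiked reading.

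I therefore expect the calibration to report more than the true 2 µmol/L, plausibly by severalfold and perhaps beyond the top standard. The exact value needs a measurement of 0.2 mmol/L ascorbate alone and with 2 µmol/L dopamine. I would remove ascorbate with ascorbate oxidase and verify dopamine recovery before reading urine, since standard addition alone won't correct an overlapping signal.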